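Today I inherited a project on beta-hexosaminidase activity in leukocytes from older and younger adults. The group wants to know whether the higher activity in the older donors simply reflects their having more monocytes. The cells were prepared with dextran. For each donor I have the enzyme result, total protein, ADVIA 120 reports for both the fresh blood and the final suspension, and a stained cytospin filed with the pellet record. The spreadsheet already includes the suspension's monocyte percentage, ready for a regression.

Before fitting anything, I need to replace that monocyte column. The ADVIA recognises neutrophils by myeloperoxidase, and they release some of it during even a careful dextran isolation. The column therefore mixes real monocytes with weakly stained neutrophils. Since neutrophils are so much more numerous, a small spillover could rival the true monocyte count. Adjusting for it might partly adjust for handling and give me the wrong answer about age.

Here is my plan.

1. I will keep the fresh-blood reports as the donors' values. They could stand in for pellet composition only if they agree adequately with the slides, since recovery may differ between cell types.
2. I will check the isolation records for differences in timing or spins between the age groups.
3. I will take each suspension's baso-channel total, which is unaffected, and multiply it by the aliquot volume to get leukocytes per pellet.
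4. I will count the cytospins, then multiply each fraction by that number and record the method. With 400 cells, a 6% fraction is uncertain by about 2.3 percentage points either way. That could weaken the adjustment, so I will count more cells and request lineage-marker flow cytometry for future donors.
5. I will express activity per leukocyte. Dextran leaves around five or six red cells per white cell, and they contribute most of the protein.
6. I will then model activity against age group and the slide-based monocyte and granulocyte fractions. Both matter, as monocytes carry roughly two to five times the lysosomal activity of lymphocytes, and granulocytes about two to three times.

The misclassification is documented by only one laboratory, without a rate, so I will check our paired plots for neutrophils moving left in peroxidase while the baso pattern holds. My report will also say that some lysosomal enzyme probably escaped during isolation, which better counting cannot restore.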